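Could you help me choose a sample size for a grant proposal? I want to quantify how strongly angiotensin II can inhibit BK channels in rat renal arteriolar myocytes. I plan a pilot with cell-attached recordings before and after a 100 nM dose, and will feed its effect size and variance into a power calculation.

Change the pilot first, or you will be powering for an effect near zero. In these myocytes, angiotensin II by itself raises calcium and leaves BK activity flat, whereas it suppresses activity by roughly 90% when ionomycin is keeping calcium elevated.

Put 1 µM ionomycin in saline containing 1.8 mM calcium, record the plateau, then add your dose or vehicle without washing. For each patch, calculate 1 − (activity after addition/plateau activity). Name your endpoint "inhibition at high calcium," and base the sample size on the agonist-versus-vehicle difference and its variability.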